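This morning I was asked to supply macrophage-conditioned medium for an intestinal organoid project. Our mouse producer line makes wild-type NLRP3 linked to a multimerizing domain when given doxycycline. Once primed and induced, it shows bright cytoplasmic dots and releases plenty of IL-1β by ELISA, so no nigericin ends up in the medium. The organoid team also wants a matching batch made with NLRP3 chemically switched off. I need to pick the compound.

Most people would reach for MCC950 and add it before doxycycline. I doubt that would give me a quiet batch. These cells signal from scaffold-built clusters, and such packing probably loosens the closed NACHT state on which the drug depends. Getting there early won't fix that, and neither will an unmutated pocket.

NACHT can still be doing the work, so other inhibitors remain good candidates. I'll compare MCC950 with RRx-001 at 0.1–0.5 µM, oridonin at 0.5–2.5 µM, G5 at 0.3–1.25 µM and CY-09 at 1.5–6 µM. They go in 30 minutes before LPS and doxycycline, and about 11 hours later I'll measure IL-1β as a percentage of vehicle.

I want a dose that quiets my line while leaving a trimerized pyrin domain active. R258W and nigericin-treated wild type will check my MCC950 stock, and a Walker A version of the fusion will check NACHT dependence. The precedent is narrow and the mechanism unproven, so I'll run this before scaling up. The organoids will need a compound-only control for carryover, too.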